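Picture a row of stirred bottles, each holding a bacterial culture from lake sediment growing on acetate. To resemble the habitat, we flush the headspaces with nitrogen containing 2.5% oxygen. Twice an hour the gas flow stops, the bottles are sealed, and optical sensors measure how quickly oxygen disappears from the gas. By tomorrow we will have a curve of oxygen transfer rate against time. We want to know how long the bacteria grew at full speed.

You may be tempted to find where the curve goes flat. In air that usually works, because the rise ends abruptly. Here you should expect it to bend over for hours, so the flat part comes much too late.

Consider the transfer equation: the rate equals kLa × (C* − C). The stirring sets the coefficient kLa, C is dissolved oxygen, and the saturation value C* follows the gas above the liquid. Our bottles start with about an eighth of the oxygen in air. Every closure can draw that down noticeably, and as the population grows, flushing restores it less completely. So C* falls while demand climbs.

Instead, take the natural logarithm of the rate, plot it against time, and lay a line through the straight part. Full-speed growth ends where the points peel away.

I am extending limited shake-flask evidence to bottles, and the cells' affinity for oxygen may round the curve too. Test it yourselves by looking for a sinking sawtooth in the headspace signal and running a bottle on air for comparison.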